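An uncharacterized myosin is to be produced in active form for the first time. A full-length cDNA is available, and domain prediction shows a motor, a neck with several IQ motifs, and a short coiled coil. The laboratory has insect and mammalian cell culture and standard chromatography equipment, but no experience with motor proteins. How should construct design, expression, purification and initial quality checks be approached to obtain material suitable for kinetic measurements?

Start with a single-headed construct, ending just after the last IQ, expressed with its light chains in Sf9 cells using baculovirus. Add C-terminal Avi and FLAG tags. A motor-only version is a useful fallback for kinetics, while including the coiled coil suits processivity studies.

Identifying the light chains matters most, because bare IQs cause aggregation and poor movement. Coexpress calmodulin plus essential and regulatory light chains, ideally from the source organism, and see which copurify. Gentle native pulldowns, one in 1 mM EGTA and one in 1 mM calcium, can reveal unusual or calcium-dependent ones. Keep calmodulin even if it is absent, since it can wash off despite normally filling most IQs. If the motor is insoluble, try coexpressing the chaperone UNC-45 or switching to suspension HEK293 cells.

Harvest a liter at 48 to 72 hours. Lyse cold in 20 mM MOPS pH 7.2, 300 mM NaCl, 5 mM MgCl2, 1 mM EGTA, 2 mM ATP, 0.5 mM DTT and protease inhibitors. The ATP releases myosin from cellular actin. Add free calmodulin during purification to replace losses. Follow FLAG capture with gel filtration to remove aggregates and nucleotide, then snap freeze in sucrose. Expect roughly 0.1 to 2 mg.

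Before kinetics, confirm a single peak, light chain stoichiometry and ATP-reversible actin binding. Measure NADH-coupled ATPase over 0 to 50 µM actin in 25 to 50 mM KCl, then gliding with and without extra light chains, since ATPase alone misses a defective lever. Titrate them separately and together in EGTA (0 to 10 µM for calmodulin) and supplement only those that help, because excess of a tight binder can slow the motor. Practicing on commercial muscle HMM helps separate assay faults from protein faults.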